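A fish vaccinologist would naturally assume that a low side-effect score means a gentle vaccine. But I read that the usual scale chiefly counts abdominal adhesions. Trout can develop pigment patches and fluid without these, so harm goes unrecorded unless it also sticks organs together.

My immunology reading has a similar shape. T cells that fail to multiply against a tumour may still kill it, perhaps because multiplying takes additional signals. A proliferation screen therefore misses good receptors. Both measures undercount by recognising one thing only when another comes with it.

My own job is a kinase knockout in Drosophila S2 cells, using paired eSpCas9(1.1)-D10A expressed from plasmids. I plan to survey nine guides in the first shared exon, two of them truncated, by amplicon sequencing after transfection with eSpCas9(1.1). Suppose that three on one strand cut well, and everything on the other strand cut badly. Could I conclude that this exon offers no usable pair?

I would be recognising an HNH nick only when a RuvC cut came with it. The nick corresponds to the harm or the killing, and the complete break to the adhesions or the proliferation. Since D10A does without RuvC, I might abandon a perfectly good exon.

In human cells, a guide with little nuclease activity, even a truncated or extended one, can succeed with the matching nickase beside a strong partner. It isn't settled whether RuvC or the partner is responsible. For fly cells I have just a reason to check.

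I'll go straight to the nickase and test all opposite-strand, PAM-out pairs within roughly 100 bp, truncated guides included, in three independent transfections. If every pair is weak, I'll compare ordinary or Sniper D10A before redesigning any spacers.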